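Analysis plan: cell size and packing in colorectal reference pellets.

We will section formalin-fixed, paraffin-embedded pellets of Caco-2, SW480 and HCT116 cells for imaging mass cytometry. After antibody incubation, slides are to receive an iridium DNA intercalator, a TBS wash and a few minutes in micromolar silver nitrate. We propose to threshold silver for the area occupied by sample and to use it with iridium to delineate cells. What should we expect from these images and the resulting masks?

Expected result. The proposed sequence will give flakes containing both silver and iridium, probably through the two stains precipitating together. Silver will also appear throughout cells, so the outline may look convincing while the threshold counts deposits as sample. Iridium will still mark nuclei but will show the flakes as well. We therefore amend the plan as follows.

1. Staining. We will omit silver and keep the iridium step unchanged. The antibody panel will include cytoplasmic and membrane markers.

2. Boundary image. For each well-stained cytoplasmic or membrane channel, we will calculate (intensity − P0.5) / (P99.5 − P0.5), where P0.5 and P99.5 are that channel's 0.5th and 99.5th percentiles. We will clip the values to 0–1 and average the channels.

3. Measurement. We will pair this composite with a nuclear channel to segment cells. Before using it for occupied area, we will confirm that it covers the pellet in all three lines.

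4. Controls if silver becomes essential. Four adjacent sections will receive iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. We will inspect all four and overlay the metals to find shared flakes. Flakes with either single stain will mean that the combination is not the whole problem. Water washing is only a first remedy to try, and we will adopt it only if flakes form with TBS and disappear with water.

5. Interpretation. Agreement between iridium and histone H3 will not count as evidence of clean staining, since it stays high with flakes present. Any sections given both stains will remain useful for antibody patterns and nuclear information, but we will attach no biological meaning to their per-cell silver–iridium correlation.

Cell size and packing will be reported from the silver-free sections, using the composite masks.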